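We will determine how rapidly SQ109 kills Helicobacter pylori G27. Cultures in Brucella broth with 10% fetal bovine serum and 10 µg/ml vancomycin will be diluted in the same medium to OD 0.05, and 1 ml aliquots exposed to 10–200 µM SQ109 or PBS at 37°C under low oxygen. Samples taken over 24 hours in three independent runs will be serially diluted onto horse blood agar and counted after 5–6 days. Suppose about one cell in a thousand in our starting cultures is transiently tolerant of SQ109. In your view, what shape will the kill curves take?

The shape depends on the two populations present. Susceptible cells dominate the early counts, but once they have fallen about a thousandfold, the tolerant minority takes over. An OD of 0.05 is very roughly 10⁷ CFU/ml, leaving around 10⁴ tolerant cells per ml, which is readily countable.

Vancomycin might conceivably assist SQ109, but it is largely excluded by the H. pylori outer membrane, which is why 10 µg/ml is routine in this medium, and the PBS controls contain it too. Even if SQ109 let some in, that would mainly steepen the early decline. Vancomycin needs active wall synthesis and is unlikely to eliminate tolerant, typically slow-growing cells.

At bactericidal concentrations, the curves should therefore be biphasic on a log scale, with a steep fall of about three logs followed by a plateau or slow decline near 0.1% of the starting count. Higher doses should reach that bend sooner, while the lowest may not reach it within 24 hours. The tail will slope downward as cells lose their tolerance.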